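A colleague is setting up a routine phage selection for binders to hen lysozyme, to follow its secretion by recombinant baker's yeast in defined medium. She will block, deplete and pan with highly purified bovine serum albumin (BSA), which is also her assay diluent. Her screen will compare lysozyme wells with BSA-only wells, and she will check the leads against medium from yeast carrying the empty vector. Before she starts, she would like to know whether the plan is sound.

The thing to check in a plan like this is whether the blocker contains a relative of the target. When it does, depletion can leave clones that bind the purified relative about as tightly as the target. This is known for lysozyme binders on an oligomer-prone scaffold panned in milk, which contains the homologue α-lactalbumin. A BSA control misses that cross-reactivity.

Her blocker, however, is purified BSA at every stage. Despite the similar names, serum albumin is unrelated to α-lactalbumin, and it is unrelated to lysozyme too. Her defined medium brings in no milk protein either. An α-lactalbumin panel would therefore test a protein that her binders meet neither during selection nor in use.

The controls she has chosen answer the questions that matter. BSA-only wells expose clones that stick to the blocker or the plate, and empty-vector medium exposes signal from other things the yeast releases. The plan is sound. She should run it as written and keep clones that bind lysozyme while staying near background in both controls.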